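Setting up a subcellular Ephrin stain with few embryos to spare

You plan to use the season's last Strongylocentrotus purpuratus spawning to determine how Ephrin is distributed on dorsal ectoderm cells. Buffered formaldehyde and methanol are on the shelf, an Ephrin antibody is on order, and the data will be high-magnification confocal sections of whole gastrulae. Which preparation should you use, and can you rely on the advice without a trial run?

Use PEM fixative, conventionally formaldehyde in a cytoskeleton-stabilizing buffer of PIPES, EGTA and magnesium. With it, most dorsal Ephrin staining lies on cytonemes, basal threads 0.1–0.2 µm wide and up to 15 µm long. Both fixatives on your shelf stain the correct tissue but, on limited and qualitative evidence, fail to show the threads. The slide looks successful and makes Ephrin seem restricted to cell bodies.

Follow these steps.

1. Prepare a modified PEM fixative from an established sea urchin protocol, and fix for 20 minutes.
2. Wash in PBS, block, and stain for Ephrin. Include phalloidin to confirm that labeled threads contain actin.
3. Collect sections through the ectoderm in profile. Identify the basal surface by DIC, and frame enough blastocoel to capture entire threads.
4. Inspect ventral ectoderm as the negative control, since it has cytonemes without Ephrin.
5. If no threads appear even with phalloidin, examine live embryos expressing membrane GFP or Lifeact-GFP before declaring them absent. With only one spawning, prepare those embryos from the same batch.

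You need no trial to justify choosing PEM for Ephrin in this species, or to use the ventral control. You can also trust that the threads are real, because they occur in living embryos. Whether routine fixatives destroy them or merely remove or conceal their Ephrin is unresolved, but the choice is the same either way.

You cannot assume that your exact reagents will perform equally well. Twenty minutes works in a modified PEM, but versions may differ, and the effect is established with only one antibody. Check yours within the real experiment by putting a small share of the batch in buffered formaldehyde and imaging both with identical settings.

Commit most of the spawning to PEM, and run that comparison alongside it.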